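A fly biologist would naturally assume that a trusted airway label yields airway cells. But the breathless reporter also glows in other embryonic tissues, and a cell sorter, knowing no anatomy, collects those too.

Microbiome researchers can be similarly misled by genes used to recognise bacteria that convert bile acids. In people with short bowel syndrome, several appear even when the products are nearly absent, probably because other bacteria own similar genes. Both signatures have more owners than their users suppose.

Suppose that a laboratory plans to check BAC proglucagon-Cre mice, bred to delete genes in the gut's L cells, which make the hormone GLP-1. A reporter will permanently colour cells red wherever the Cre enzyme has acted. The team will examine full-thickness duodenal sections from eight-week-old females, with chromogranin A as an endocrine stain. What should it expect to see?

Once again, one signature is standing in for an identity. Red cells, like sorted fly cells or matching bacterial genes, may have several sources, and calling them all L cells would exaggerate both their number and their responsibilities.

The analogy cannot say where to look, but for this mouse the answer is known. Expect red L cells in the lining, plus patches of hormone-negative connective tissue cells inside the villi, the gut's finger-like projections. These appear after birth, by an uncertain route, and can apparently generate polyps when a tumour suppressor is deleted.

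Chromogranin A will not identify them, nor will adding HuC/D for neurons or CD45 for immune cells. The team should combine GLP-1 with two mesenchymal markers, vimentin and α-smooth muscle actin, and count the villus interior, or lamina propria, as diligently as the lining, sampling many villi in every mouse.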